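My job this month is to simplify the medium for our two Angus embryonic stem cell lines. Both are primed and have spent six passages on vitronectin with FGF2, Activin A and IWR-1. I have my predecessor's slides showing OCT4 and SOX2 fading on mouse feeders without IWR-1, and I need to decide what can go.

Those slides came from two cell types sharing medium, so IWR-1 was probably countering fibroblast WNT. In my present system, both markers should last at least four passages without it unless I activate WNT. Other groups' outcomes are inconsistent, so I must see for myself.

I will give each line 2.5 µM IWR-1, 3 µM CHIR99021 to stimulate WNT, the pair, or nothing, and stain at passage five. Feeder withdrawal will be my positive control. If only the CHIR99021-alone arm fades on vitronectin, IWR-1 still works but is unnecessary over that span.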